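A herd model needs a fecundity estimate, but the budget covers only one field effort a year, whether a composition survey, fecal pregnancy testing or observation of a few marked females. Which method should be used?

Use the composition survey. It samples the most animals for the money, and young per female captures pregnancy, birth and early survival together, which is usually what a herd model needs.

Time it to match the model's census, ideally in autumn or late winter, when the heaviest early mortality has passed but young are still recognizable. Keep the dates and coverage fixed, and aim for 100 to 200 females across many groups, or most of a small herd. Bootstrap by group for the confidence interval, and halve the ratio for a female-only model.

The ratio already includes deaths before the survey, so apply juvenile survival only from that date onward. Also record whether yearlings are counted among the females, and define them the same way in the model. Where yearlings of both sexes pass for adult females, as in wild sheep, pool them all into the denominator. Then apply the halved ratio to adult females plus twice the yearling females, which restores the yearling males if both sexes are seen equally.

Fecal testing is better when you suspect that females aren't conceiving, for example through poor nutrition. It needs late-gestation samples and an assay validated for the species, and tells you nothing about survival of the young. Marked females are better when you need age-specific rates or the timing of losses, or when cover prevents classification, but you need at least 20 to 30. With ten, the margin of error can reach 30 percentage points.

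If ratios stay low for two or three years, collect pellets during a late-winter survey and freeze them for testing when money allows.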